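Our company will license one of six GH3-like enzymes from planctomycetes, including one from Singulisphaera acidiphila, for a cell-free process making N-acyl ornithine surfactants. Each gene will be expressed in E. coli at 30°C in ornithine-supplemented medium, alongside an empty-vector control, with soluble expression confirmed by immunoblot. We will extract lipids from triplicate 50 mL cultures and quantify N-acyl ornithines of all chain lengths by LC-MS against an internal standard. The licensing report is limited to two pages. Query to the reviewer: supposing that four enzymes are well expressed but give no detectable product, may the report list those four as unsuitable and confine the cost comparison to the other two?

It helps to begin with what a blank extract tells us. The enzyme was present, but no product accumulated in living E. coli. The soluble band makes failed expression unlikely, although it does not prove correct folding. The empty vector accounts for host background, the internal standard accounts for extraction losses, and measuring all chain lengths protects against looking for the wrong size of product.

Now compare that culture with the reactor. GH3 family enzymes generally use ATP to activate a free carboxylic acid and then join it to an amine. We have supplied the amine, ornithine, but left the acid to the host. E. coli keeps very little free fatty acid, holding most of its chains on carriers or in phospholipids, and its range of chains differs from that of planctomycetes. An enzyme needing a scarce or absent acid would look dead here, yet might work well when the process feeds it directly. The two successful enzymes do not settle this, because they may simply prefer what the host happens to offer.

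There is also the fate of the product. In bacteria that make ornithine lipids, N-acyl ornithine is usually an intermediate, which receives a second fatty chain. If that happened in the culture, or the host degraded it, an active enzyme could leave nothing at the masses we measure. Triplicates would repeat the same misleading blank. Taking the enzymes out of the cell removes the host's influence on both supply and loss, and six small reactions are cheap beside a license.

No. List the four as "no product detected in E. coli; cell-free suitability untested." Before restricting the cost comparison, assay all six purified enzymes with ornithine, ATP, magnesium and the intended fatty acid feedstock under process conditions, and cost those that work. False negatives are a risk rather than a finding, but I am confident that this screen cannot justify exclusion.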